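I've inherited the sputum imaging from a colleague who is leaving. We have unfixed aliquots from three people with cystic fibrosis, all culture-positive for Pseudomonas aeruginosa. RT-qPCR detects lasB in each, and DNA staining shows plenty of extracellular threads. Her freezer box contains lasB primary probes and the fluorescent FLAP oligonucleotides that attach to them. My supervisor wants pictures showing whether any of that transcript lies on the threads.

The first thing to settle is whether a probe could reach it. RNA on those threads is tied up with DNA, probably base-paired, so untouched sputum could look negative while carrying the transcript. I'll have to sacrifice a little thread to see it. The dose matters most, since something like 0.4 mg/mL DNase I can dissolve sputum and take the signal with it.

1. I'll rinse each specimen gently and divide it, with no fixation or permeabilisation.
2. Portions will receive 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, in 100 mM Tris at pH 7.5 containing 25 mM MgCl2 plus CaCl2.
3. After one rinse in nuclease-free water, they'll sit in fresh 40% formamide in 1× SSC for 15 minutes at 22°C.
4. I'll add 100 µL of hybridisation mix, with the primary probes already annealed to the FLAPs, and leave them sealed in the dark overnight at 37°C.
5. Next morning I'll wash gently, apply 2 µM TOTO-1 for 15 minutes and image, adjusting contrast to the threads because dead cells will outshine them.

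For each dose I need probe brightness, thread continuity and the Manders coefficient, meaning thresholded probe intensity in DNA-positive thread pixels over total thresholded probe intensity. I'll settle on the lowest dose that gives distinct signal without breaking up the threads. I expect 0.05–0.1 mg/mL, but experience with sputum is slim, so my own series decides. The enzyme-free portion records the native structure.

Scrambled-probe and FLAP-only portions, plus a lasB knockout biofilm, must get that same digestion or their blankness means nothing. Sense probes will check for sticking to newly exposed DNA, and ssrA should appear only in cells. Any comparison between donors needs matching digestion, and my legend should say that the pictures show accessible RNA in partly digested material.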